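Dear colleague,

When an inhibitor touches two processes that feed one measurement, we tend to credit both effects to the process on the label.

Ferrostatin-1, for instance, prevents an oxidative kind of cell death, so any prostaglandin release it removes gets blamed on that death. But it can curb release from healthy cells as well, possibly by removing peroxides needed for synthesis.

Ecologists meet the opposite error with BES, which inhibits methane-making microbes. In oxygenated lake water it can also stimulate methane production, possibly by photosynthetic bacteria, so the intended microbes get too little credit. Keep both in mind as we turn to your project.

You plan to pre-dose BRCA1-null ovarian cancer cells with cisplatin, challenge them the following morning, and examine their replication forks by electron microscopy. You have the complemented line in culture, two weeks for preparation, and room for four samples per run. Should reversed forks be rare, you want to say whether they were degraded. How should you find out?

You will be tempted to block the destroying enzyme and count what returns, which again trusts a label. Mirin's advertised job here is to stop MRE11 from eating reversed forks. Its counterpart to healthy-cell synthesis, or the lake's other methane source, is gap-forming repriming, which your pre-dose encourages. Mirin reduces detectable gaps and may tip those forks toward reversal. As with ferrostatin, you would overestimate, reporting the destruction of structures that never existed.

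Reversed forks can return under mirin whichever explanation is true, so please measure degradation separately. Give IdU for 20 minutes, then CldU with cisplatin for 60, and measure IdU tracts on two-color fibers. The challenge alone should shorten them by about 30%. Use your four microscopy samples for null and complemented cells, with and without the pre-dose, all free of mirin. If pre-dosing gives intact tracts, more internal gaps and less reversal even in the protected, complemented cells, argue for suppressed formation.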